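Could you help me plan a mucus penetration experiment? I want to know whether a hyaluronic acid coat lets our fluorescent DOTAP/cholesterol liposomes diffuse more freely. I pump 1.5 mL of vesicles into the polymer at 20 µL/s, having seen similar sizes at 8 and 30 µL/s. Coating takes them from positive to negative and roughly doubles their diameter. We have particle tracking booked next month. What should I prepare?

Revisit the coating first, because mucus hinders large particles and you could mistake clustering for an effect of surface chemistry. Your additions last from 50 seconds to about three minutes. All may give already negative vesicles time to capture incoming positive ones, which would explain both the agreement and the doubling.

1. Measure the bare stock's size, polydispersity and zeta potential.
2. Deliver 1.5 mL into vigorously stirred excess hyaluronic acid at your current rate, over six seconds (250 µL/s), and as one brisk injection. Replicate each. Give this priority, since only the fast additions can show what dripping costs you. Evidence for the gain is limited to one formulation with another polymer.
3. Adopt the repeatable condition closest to baseline size and polydispersity. Charge reversal alone cannot exclude aggregates.
4. If growth remains large, try stronger stirring or more dilute vesicles. Separately, halve and double the polymer concentration, because scarcity promotes clumping but extra can also enlarge particles.
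5. Look for clusters by electron microscopy, then track coated and bare vesicles from the same stock.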